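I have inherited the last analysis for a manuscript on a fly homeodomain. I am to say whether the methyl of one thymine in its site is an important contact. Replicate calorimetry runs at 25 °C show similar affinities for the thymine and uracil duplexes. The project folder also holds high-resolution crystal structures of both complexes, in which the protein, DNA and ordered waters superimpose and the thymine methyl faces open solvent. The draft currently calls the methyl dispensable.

My first question is whether these two affinities describe the same complex. Uracil can give a misleading negative when removing the methyl lets the protein distort the DNA and perhaps win back the energy somewhere else. If I had only the binding data, I would want a cytosine versus 5-methylcytosine comparison and DNase I lanes with and without protein.

Here, though, I can inspect both complexes. Nothing moves when the methyl goes, and nothing touches it when it is present. With no lost contact and no rearrangement, I can read the uracil result at face value and do the standard analysis.

First, I will check that the runs used matching buffers and properly measured concentrations, and that heats of dilution were subtracted. I will also confirm that the substituted position is numbered consistently in the binding records and the coordinates.

Second, I will fit each run separately to a single-site model. I want sensible stoichiometries and curves with enough points through the transition to define Kd.

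Third, I will calculate the free energy difference as RT ln[Kd(U)/Kd(T)], using 0.59 kcal/mol for RT. A positive value would mean that the methyl favors binding.

Fourth, I will get the uncertainty from the replicates. I can take the standard error of the mean ln Kd for each duplex, combine the two in quadrature and multiply by RT. For scale, a twofold change in Kd is about 0.4 kcal/mol, and I should not claim to exclude effects smaller than my precision allows.

Finally, provided the difference is within error, I will keep the draft's conclusion. I will write that this methyl makes no detectable contribution to binding under our conditions, give the estimate with its uncertainty and point to the structural overlay. I have no reason to order more DNA.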